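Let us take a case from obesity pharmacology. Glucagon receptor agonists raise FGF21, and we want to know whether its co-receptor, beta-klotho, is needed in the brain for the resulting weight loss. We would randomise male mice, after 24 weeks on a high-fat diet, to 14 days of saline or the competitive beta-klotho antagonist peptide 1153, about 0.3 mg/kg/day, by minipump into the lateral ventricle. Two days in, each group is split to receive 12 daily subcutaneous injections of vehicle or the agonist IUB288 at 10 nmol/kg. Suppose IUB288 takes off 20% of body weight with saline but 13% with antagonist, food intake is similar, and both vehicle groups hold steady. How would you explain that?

The scales report energy balance, plus some water, without telling us where the antagonist acted. If brain beta-klotho played no part, you would expect about 20% loss in both agonist groups, unless the peptide did something else. An independent effect on weight could narrow the gap, but the steady antagonist-plus-vehicle group argues against that.

The more serious alternative is that peptide drains from cerebrospinal fluid into blood and blocks FGF21 in fat. Some will escape, so the question is concentration. A 50 g mouse receives 15 μg daily, roughly 5 nmol for a peptide of a few kilodaltons. Against cerebrospinal fluid turnover of about 0.5 mL daily, that gives up to roughly 10 μM. Even if all of it reached the blood intact, a small peptide's likely clearance of hundreds of millilitres daily or more would leave around 10 nM or less. That is about a thousandfold lower, and it must compete with raised FGF21. Slight peripheral blockade is possible, but sustained blockade sufficient to remove a third of the response is unlikely. The same dose given by subcutaneous pump would test this directly.

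I would read your result as showing that central beta-klotho is needed for the full weight loss, accounting here for about seven of the twenty percentage points. With intake similar, the likeliest explanation is that glucagon receptor activation releases hepatic FGF21, which acts in the brain to raise energy expenditure, though that needs calorimetry to confirm. The remaining 13% reflects other glucagon actions, incomplete central blockade, or both.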